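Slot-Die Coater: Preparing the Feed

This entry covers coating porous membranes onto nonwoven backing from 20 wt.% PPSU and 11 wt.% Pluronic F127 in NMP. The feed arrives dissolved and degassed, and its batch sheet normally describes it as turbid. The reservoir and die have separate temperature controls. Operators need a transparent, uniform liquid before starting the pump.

Turbid feeds are usually warmed, but this one remains two-phase from 20 °C up to its solvent's boiling point.

1. Chill it, sealed, to about −16 °C, because cold favours mixing. Start with overnight, as the minimum time is undetermined.
2. Let it recover to 20–25 °C unopened, which excludes condensation.
3. Check for transparency and smooth flow, since gel lumps would streak the coating.
4. Coat promptly with all heaters off, because clarity lasts only while demixing lags.
5. Watch a retained sample for clouding to learn your working time.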